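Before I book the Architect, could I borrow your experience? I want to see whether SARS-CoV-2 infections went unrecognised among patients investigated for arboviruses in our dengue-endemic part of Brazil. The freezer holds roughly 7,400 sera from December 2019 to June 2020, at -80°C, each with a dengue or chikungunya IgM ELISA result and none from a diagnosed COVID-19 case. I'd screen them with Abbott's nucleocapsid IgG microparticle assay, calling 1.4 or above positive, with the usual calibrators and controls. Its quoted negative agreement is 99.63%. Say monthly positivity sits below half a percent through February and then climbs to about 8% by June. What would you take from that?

Let's put the quoted specificity beside our samples. An agreement of 99.63% predicts about four false positives per thousand, or roughly 27 across the freezer. Our December to February rate is about that level, so those early positives can't establish that the virus was already circulating.

Now, our sera differ from the manufacturer's negatives. They come from febrile patients in a dengue-endemic area, where cross-reactive antibodies or polyclonal activation could raise the background. Arbovirus infections are also seasonal, so that error needn't be constant. But our early months give us a local comparison, drawn from the same referral stream during the summer arbovirus season, and they stay below 0.5%. To reach 8%, false positivity would have to rise more than fifteenfold. Even if arbovirus IgM-positive patients made up only a fifth of early samples and caused every false positive, a June consisting entirely of them would reach only about 2.5%. We can check this using the results we already hold, by plotting the IgM-positive and IgM-negative groups separately.

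Could the older sera simply have lost signal? IgG is stable at -80°C, and six extra months of storage won't create this curve. Meanwhile, the rise follows the known spread of SARS-CoV-2 in Brazil, with the expected lag for seroconversion.

So we would take this as good evidence that SARS-CoV-2 infections went unrecognised in these patients, reaching roughly 7.5–8% by June after allowing for background. That probably undercounts them, since people bled early in an infection may not yet have IgG. It doesn't show that COVID-19 caused the illness being investigated, or give us prevalence in the general population. We should book the Architect, and confirm any pre-March positives with a spike-based or neutralization assay before making claims about early arrival.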